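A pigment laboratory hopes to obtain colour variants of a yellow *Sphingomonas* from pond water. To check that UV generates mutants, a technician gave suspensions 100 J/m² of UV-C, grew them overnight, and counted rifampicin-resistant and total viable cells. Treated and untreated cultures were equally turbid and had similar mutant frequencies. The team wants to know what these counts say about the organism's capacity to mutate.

Start with N cells. At dose D, a fraction S survives, and a fraction m of survivors becomes resistant, leaving N × S × m induced mutants. Raising D can shrink S far faster than it raises m. Once the product falls below one, most tubes contain no induced mutant, yet regrowth restores turbidity. A mutable organism then looks unresponsive.

Therefore, keep S large. Test 0, 2, 5, 10, 20 and 100 J/m², measuring survival immediately. After dark regrowth, divide each median mutant frequency by the untreated median. This explanation is likely but unproven, and the series checks whether dose matters for *Sphingomonas*.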